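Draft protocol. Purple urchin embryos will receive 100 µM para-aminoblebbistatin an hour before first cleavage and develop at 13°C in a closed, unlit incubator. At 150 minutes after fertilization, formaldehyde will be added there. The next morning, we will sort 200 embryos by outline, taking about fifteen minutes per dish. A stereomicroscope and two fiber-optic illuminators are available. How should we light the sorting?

Comments. Lengthy viewing of an inhibited specimen raises the question of whether the light could undo the inhibition. In living urchin embryos, 5–7 minutes of intense fiber-optic light can lift this block, apparently by inactivating a drug regarded as photostable, and division can follow.

That response requires a living cell with working myosin. These embryos stay dark until fixation and reach the microscope the following day. Whatever the lamps do to leftover drug, they cannot restart a furrow, so choose the lighting for visibility.

1. Rinse out the fixative and spread the embryos in a dish.
2. Angle the guides and raise the brightness until outlines are sharp.
3. Sort into undivided, furrowed and divided classes, taking as long as you need.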